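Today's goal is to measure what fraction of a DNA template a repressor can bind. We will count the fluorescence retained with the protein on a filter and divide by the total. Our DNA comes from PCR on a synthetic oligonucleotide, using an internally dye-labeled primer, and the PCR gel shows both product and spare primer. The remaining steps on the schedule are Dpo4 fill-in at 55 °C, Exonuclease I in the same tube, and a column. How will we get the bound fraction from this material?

Notice that the spare primer carries the same dye as the template. Anything made from it goes into your denominator. When you cool that tube to 37 °C, primers can pair weakly, and Dpo4 may extend them before the exonuclease destroys them. Now you have fluorescent dimers that resist digestion and may survive the column. If they don't bind repressor, your apparent bound fraction equals the true fraction multiplied by the share of fluorescence in real template. You would blame the protein for a fault in the DNA.

So change the schedule. Immediately after fill-in, use a column to get rid of Dpo4 and dNTPs. Add ThermoPol to 1X, followed by 0.5 µl of Thermolabile Exonuclease I per 100 µl. Allow 4 minutes at 37 °C, move to ice, heat at 80 °C for 1 minute, and repurify. Same-tube digestion would be reasonable only had PCR left no detectable primer.

I can't give you a correction factor, because the evidence for these dimers is limited and qualitative. Check native and denaturing gels for new short bands before you calculate any occupancy.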